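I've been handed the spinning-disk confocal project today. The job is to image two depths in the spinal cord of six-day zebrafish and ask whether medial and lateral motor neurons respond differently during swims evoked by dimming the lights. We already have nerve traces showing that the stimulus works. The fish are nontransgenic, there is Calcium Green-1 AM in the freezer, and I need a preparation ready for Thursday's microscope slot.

I'm tempted to scrape down to the cord, but changing microscopes doesn't change how dye gets in. Motor axons probably collect it from muscle. Scraping could cut them and let interneurons load, which optical sectioning won't fix.

So I'll anesthetize, take just the skin off both sides at midbody, and give the undamaged muscle a whole hour in roughly 40 µM dye, covered, before rinsing. Rushing might leave faint somata. Most motor neurons there should fill, and little else. That expectation rests on a substitute dye, so I'll check Rhod-2 AM overlap in motor neuron GFP fish.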